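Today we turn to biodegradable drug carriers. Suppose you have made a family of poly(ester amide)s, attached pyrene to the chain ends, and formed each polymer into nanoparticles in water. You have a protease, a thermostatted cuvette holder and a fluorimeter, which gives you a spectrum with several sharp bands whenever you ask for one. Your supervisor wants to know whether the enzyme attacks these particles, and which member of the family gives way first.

Record the whole curve, starting before the enzyme goes in, and find when it peaks. What you plot is the intensity at 387 nm divided by that at 376 nm, minus the same ratio for the intact particles. Excite at 339 nm, hold the temperature steady, and scan every few minutes early on, then regularly until the curve flattens. The polymer that peaks first ranks fastest.

Which way will the curve go? Many of you will say down, because pyrene escapes into water. But a particle can carry a hydrophobic drug and still look polar to pyrene. You begin near 0.61, already like water, and hydrolysis takes you up about a tenth, to 0.67–0.69. Your enzyme-free control should lack that rise.

Why not just read once, tomorrow? Because the ratio can sag again, so a middling number could mean barely started or far gone. Nothing has healed when it sags, and even at the top, degradation is unfinished.

We know this for only a handful of polymers, so hydrolyse some of yours with alkali and check the direction yourself.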